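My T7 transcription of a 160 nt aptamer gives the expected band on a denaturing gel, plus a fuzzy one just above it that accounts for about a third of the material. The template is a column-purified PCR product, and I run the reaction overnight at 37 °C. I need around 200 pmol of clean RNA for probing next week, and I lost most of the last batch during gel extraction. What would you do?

The upper band is most likely 3′-extended RNA, made when T7 polymerase rebinds its product and extends it. Overnight reactions encourage this, so I'd shorten yours and try to skip the gel.

1. Check the template on a gel and reamplify if you see a longer product or smear. Also rerun some RNA after three minutes at 95 °C in formamide with EDTA. If the upper band vanishes, it was incomplete denaturation.
2. Run a 20 µL pilot with about 50 nM template, 4 mM each NTP and 20 mM MgCl₂, or your kit's buffer. Sample at 30, 60 and 120 minutes.
3. Scale the longest clean time to 100 µL. Your 200 pmol is only about 10 µg, so this should be ample.
4. Treat with DNase and use an RNA cleanup column with enough capacity.

Order a reverse primer with 2′-O-methyl groups on its two 5′-terminal nucleotides now, as this reduces nontemplated additions.

If the band persists, gel purify at least 600 pmol. Crush the slice, freeze and thaw it, and rotate overnight at 4 °C in 0.3 M sodium acetate with 1 mM EDTA. Elute again, filter, and precipitate with glycogen and three volumes of ethanol. Keep the gel pieces and supernatant until you have measured recovery.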